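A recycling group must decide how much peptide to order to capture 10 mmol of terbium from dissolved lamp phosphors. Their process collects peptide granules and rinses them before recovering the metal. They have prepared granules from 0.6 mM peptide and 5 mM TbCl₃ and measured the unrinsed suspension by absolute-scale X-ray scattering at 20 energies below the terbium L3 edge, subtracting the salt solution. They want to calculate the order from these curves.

The standard homogeneous-sphere fit credits accumulated salt to the peptide, so the order could be tenfold too small. Subtraction removes only the surrounding solution, leaving resonant intensity proportional to the granule's terbium density squared.

Per unit volume, n₁ complexes contribute xn₁ ions and salt contributes n₂. The apparent ratio is therefore x + n₂/n₁, but only x should survive rinsing.

Accordingly, fit spheres comprising peptide·Tbₓ, separate TbCl₃ and water, and order at least 10/x mmol. Scattering alone cannot fix that split, so first verify x on rinsed pellets using ICP-OES and ultraviolet absorbance.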